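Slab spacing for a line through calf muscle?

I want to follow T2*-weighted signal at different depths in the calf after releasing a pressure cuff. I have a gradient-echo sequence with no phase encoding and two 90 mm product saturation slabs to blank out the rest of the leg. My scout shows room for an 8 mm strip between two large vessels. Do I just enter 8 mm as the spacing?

Best answer: Measure first, because thick slabs have soft edges and your strip could include both vessels. Some scanners produce about 8 mm from a 4 mm gap, whereas others need the slabs overlapped. Image the strip with phase encoding and your experimental timing, alongside an unsaturated reference. Reduce the gap from 8 mm or slightly more, measuring width at half maximum, and overlap only while the centre stays bright enough. Narrowing costs wanted signal too. Reaching about 4 mm without heavy loss takes custom thin, sharp inner bands backed by thick outer ones.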